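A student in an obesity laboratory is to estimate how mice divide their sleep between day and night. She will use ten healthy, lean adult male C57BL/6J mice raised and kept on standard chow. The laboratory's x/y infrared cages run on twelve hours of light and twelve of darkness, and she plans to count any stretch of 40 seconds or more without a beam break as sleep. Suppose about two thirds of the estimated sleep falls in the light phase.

**Question 1. When does this kind of scoring mislead, and is her experiment such a case?**

It misleads in comparisons of diet-induced obese and lean mice. Obese males sleep roughly one to two hours longer each day by EEG, and pauses in beam breaks fail to recover that difference. Such comparisons need EEG for sleep. Her animals, however, are all healthy, lean and chow-fed. They are the kind of mice in which the 40-second rule is validated, so her planned approach is appropriate.

**Question 2. How should she collect and score the data?**

She should give the mice one week to acclimate to single housing, then record beam breaks for three days in 10-second bins. In each record, she finds every run of four or more consecutive bins with zero counts. All the bins in those runs count as sleep, and the remaining bins count as wake.

Estimated sleep in minutes is the number of sleep bins divided by six. She calculates this separately for each light and dark phase and averages over the three days for each mouse. Dividing light-phase sleep by the sum for both phases gives that animal's daytime share. She then summarizes across the ten mice. The raw counts also give her locomotor activity per two hours, per phase and per 24 hours.

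**Question 3. What should she conclude from the supposed result?**

She should read it in the ordinary way. The phases are equally long, so a daytime share of two thirds means that the mice sleep about twice as much in the light as in the dark, a sensible pattern for nocturnal animals. She should go ahead with the 40-second rule and report the light and dark totals as sleep estimated from inactivity.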